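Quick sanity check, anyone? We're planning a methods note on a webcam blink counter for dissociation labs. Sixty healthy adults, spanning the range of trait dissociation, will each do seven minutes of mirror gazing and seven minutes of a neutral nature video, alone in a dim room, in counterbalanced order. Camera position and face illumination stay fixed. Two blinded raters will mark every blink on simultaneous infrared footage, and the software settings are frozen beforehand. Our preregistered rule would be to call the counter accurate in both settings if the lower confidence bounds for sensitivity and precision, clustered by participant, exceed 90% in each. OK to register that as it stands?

Mirror gazing and a nature video could produce quite different eyes. People staring at their own face may blink less, blink incompletely or let their lids droop, while the video invites more gaze shifts. Any of those could trip a webcam algorithm, and would be worrying if you validated it in one setting and assumed it worked in the other. You are scoring it against marked blinks in each, though, so those failures would count against it exactly where they occur.

The same goes for blink frequency. If blinks become scarce at the mirror, a steady trickle of false detections will lower precision there, and your rule will register that. Requiring sensitivity as well prevents missed and invented blinks from cancelling into a plausible total. Screen flicker or mirror reflections might have affected the image, but face illumination and camera position are fixed, and any remaining effect is part of the performance being tested.

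The more serious possibility would be a reference that fails along with the counter, hiding errors from you. Infrared footage does not depend on the dim visible light, and two blinded people marking every blink are not limited to the events the software found. Frozen settings rule out tuning to these participants, while counterbalancing spreads fatigue and dry eyes across both conditions.

Statistically, sixty people should supply thousands of blinks per setting, and clustering stops you from treating those as independent. Because all four lower bounds must pass, you are not giving yourselves several chances at success, so no multiplicity correction is needed. Passing would not show that the errors are identical across settings, or that the counter works in patients, but your rule claims neither. It claims accuracy above a stated threshold in these two settings, and you have sampled healthy adults across the trait range that matters to your readers.

The design tests that claim directly, so go ahead and register it as it stands.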